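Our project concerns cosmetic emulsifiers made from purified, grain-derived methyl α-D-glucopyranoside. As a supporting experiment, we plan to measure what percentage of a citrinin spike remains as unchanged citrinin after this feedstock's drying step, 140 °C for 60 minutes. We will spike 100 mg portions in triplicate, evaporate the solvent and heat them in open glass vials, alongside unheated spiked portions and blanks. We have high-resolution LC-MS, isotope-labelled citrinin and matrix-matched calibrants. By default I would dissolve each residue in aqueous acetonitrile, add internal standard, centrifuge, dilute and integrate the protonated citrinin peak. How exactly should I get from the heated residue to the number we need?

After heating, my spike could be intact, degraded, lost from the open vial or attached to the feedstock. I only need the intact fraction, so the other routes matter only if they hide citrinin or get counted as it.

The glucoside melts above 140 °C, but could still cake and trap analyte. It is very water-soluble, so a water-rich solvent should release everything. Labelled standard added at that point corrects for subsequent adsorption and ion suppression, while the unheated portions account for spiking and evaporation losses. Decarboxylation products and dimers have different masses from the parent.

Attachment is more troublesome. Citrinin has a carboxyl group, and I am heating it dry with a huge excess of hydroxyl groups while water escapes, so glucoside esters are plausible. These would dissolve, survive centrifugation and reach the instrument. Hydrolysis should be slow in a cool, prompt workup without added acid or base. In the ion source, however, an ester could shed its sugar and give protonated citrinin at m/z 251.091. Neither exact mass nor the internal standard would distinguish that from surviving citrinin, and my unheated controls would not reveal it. To inflate my result, though, the ester would also have to leave the column with citrinin. Is that likely? Attaching a whole sugar changes the molecule's size and polarity considerably, so ordinary chromatography should put it elsewhere, along with any fragments it later gives in the source. Taking only the peak that coelutes with the labelled standard, as I would anyway, already deals with it. Esterified citrinin is no longer unchanged citrinin, and it belongs with the degraded and evaporated material whether or not I ever detect it. None of those fates needs its own measurement.

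The default workup can go ahead. I will dissolve each entire residue in about 2 mL of water-rich acetonitrile, add the internal standard, mix, centrifuge and dilute into the calibration range, treating unheated portions and blanks identically. I will integrate protonated citrinin in a narrow window around m/z 251.091 and read the amount from its ratio to the label on the matrix-matched curve. The percentage unchanged is the mean heated amount divided by the mean unheated amount, times 100, with uncertainty propagated from both sets.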